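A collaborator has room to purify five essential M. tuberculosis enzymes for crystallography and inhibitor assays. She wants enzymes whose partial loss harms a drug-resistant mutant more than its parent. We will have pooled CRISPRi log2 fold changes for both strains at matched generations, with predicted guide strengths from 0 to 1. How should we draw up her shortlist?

Compare fitted fitness at zero strength as well as the area between curves. Weak guides still repress, so some already sensitive enzymes that become more sensitive show no dose response, and area can miss them.

Fitting f(s) = B/(1 + exp(−H(s − M))), with plateau B, steepness H and midpoint M free to go negative, gives f(0) = B/(1 + exp(HM)). Subtract the parent's value from the mutant's. Call genes when either score's 95% posterior interval excludes zero. Intercepts could be unstable, so check zero-only calls against raw weak guides. Shortlist from the union, choosing candidates whose knockdown costs the mutant more.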